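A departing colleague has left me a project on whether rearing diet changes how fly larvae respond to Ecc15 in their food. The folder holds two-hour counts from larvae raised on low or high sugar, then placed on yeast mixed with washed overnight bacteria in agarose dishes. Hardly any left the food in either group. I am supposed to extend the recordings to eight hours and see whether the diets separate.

Before spending days on longer recordings, I should question what lay under the food. Washed overnight Ecc15 generally fails to drive larvae off yeast on agarose, whereas on nutrient agar departures begin within minutes at a high dose. The likely reason is that stationary cells need the plate's nutrients to become active again, though nobody has identified the cue. These larvae may have had nothing to avoid.

I will combine 100 µL of an OD600 200 suspension with 0.5 g yeast and put 100 µL portions on both LB agar and agarose. After the patches have stood for 30 minutes at room temperature, each gets at least 40 rinsed second instars. I will keep them dark and count repeatedly over 2.5 hours, in triplicate on three separate days.

Could LB simply tempt larvae outward? It should not, and clean yeast on LB will check that, together with matched doses of heat-killed Ecc15 and harmless E. coli. Once normally reared larvae mostly leave live Ecc15 on LB, I can compare the diets there.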